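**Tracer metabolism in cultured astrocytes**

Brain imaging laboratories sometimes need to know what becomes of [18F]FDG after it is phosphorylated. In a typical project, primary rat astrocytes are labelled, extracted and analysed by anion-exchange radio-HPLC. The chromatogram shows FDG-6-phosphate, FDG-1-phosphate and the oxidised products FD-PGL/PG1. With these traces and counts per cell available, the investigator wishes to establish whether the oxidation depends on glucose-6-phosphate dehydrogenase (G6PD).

Most workers would first validate DHEA or G6PDi-1 against glucose-6-phosphate, treat the cells and look for a smaller peak. This can wrongly exclude G6PD. Either compound may enlarge the peak and increase uptake, even when genetic depletion of G6PD removes roughly two thirds of the product and depletion of hexose-6-phosphate dehydrogenase (H6PD) leaves it nearly intact.

Base the assignment on separate knockdowns of the two enzymes. Once immunoblots show depletion, usually near three days, label for one hour in 1 g/L glucose. Express FD-PGL/PG1 as a share of total peak area and multiply by uptake per cell. Attribute it to an enzyme only when that knockdown lowers it.

Characterise the drugs with both FDG-6-phosphate and glucose-6-phosphate in separate lysate reactions. Use 30 mM substrate and 0.6 mM NADP+, and compare absorbance changes at 340 nm with and without drug. Undetectable oxidation of the analogue in lysates does not rule out oxidation in cells.

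This behaviour is sparsely documented and inconsistent across laboratories, so use these controls to determine whether astrocytes share it.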